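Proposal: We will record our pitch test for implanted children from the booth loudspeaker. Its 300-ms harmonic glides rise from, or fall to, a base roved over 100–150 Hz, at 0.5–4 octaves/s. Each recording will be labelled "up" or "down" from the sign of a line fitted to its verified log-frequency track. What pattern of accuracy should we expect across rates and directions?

Review: Sounds that differ in overall height are being classified singly by direction. That goes wrong when height also contributes to the decision. Human listeners tend to call high sounds "up", so they can mislabel steep falls, which start high, and are better tested by odd-one-out within one frequency range.

That bias needs a judge who is swayed by height, however, and these labels come from a fitted slope. Transposing a glide adds a constant to its log frequency, which moves the intercept and leaves the slope alone.

Expect essentially perfect labels in both directions, including the steepest falls. Score each recording singly and report percent correct, as proposed.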